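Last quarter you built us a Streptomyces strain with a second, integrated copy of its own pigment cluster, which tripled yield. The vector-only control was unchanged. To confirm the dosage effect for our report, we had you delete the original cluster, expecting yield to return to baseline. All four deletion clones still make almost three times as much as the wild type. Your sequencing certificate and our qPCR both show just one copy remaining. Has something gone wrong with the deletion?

Probably not. Sequencing and qPCR agree, and four clones behave alike. The likeliest explanation is that the integrated copy was making most of the pigment all along. Expression in Streptomyces can depend strongly on chromosomal position, so one relocated copy can yield as much as both together. Relocation does not help in every strain, so confirm the cause with the checks below. If the original contributes about one unit of yield and the new copy two or more, deleting the original leaves most of the gain, especially if precursor supply caps the two-copy strain.

The next possibility is that the construct itself raises expression. A vector promoter may read into the cluster, or the cloned fragment may lack a repressor binding site. The empty vector would reveal neither. It is also worth comparing the deletion boundaries with the cloned fragment: if the deletion removed a repressor gene that the integrated copy lacks, that could offset the lost copy. Likewise, any activator or resistance gene left behind and also carried on the construct is still duplicated, which could keep yield high.

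Start with those map comparisons, which need no bench work, and check that the certificate covers the deletion junction, confirming that the remaining copy is the integrated one. Then compare the wild type, the two-copy strain and the deletion strain in triplicate, measuring pigment per dry weight and running RT-qPCR on the pathway regulator and two biosynthetic genes, at the onset and peak of production. I would expect transcripts to stay high in the deletion strain. RT-PCR across the vector junction will check for readthrough.

To establish the cause, the same construct can be tested in a cluster-free host, with and without flanking terminators, and at a second integration site. A drop with terminators points to readthrough, while a difference between sites with terminators in place points to position. If yield stays high throughout, look for missing repression.

For the report, I would not attribute the gain to dosage. Your data support saying that "a single integrated copy gives nearly threefold the wild-type yield, and the native cluster is largely dispensable for this increase." The deletion strain may also be the better production strain, since it has no duplicate cluster to recombine with.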